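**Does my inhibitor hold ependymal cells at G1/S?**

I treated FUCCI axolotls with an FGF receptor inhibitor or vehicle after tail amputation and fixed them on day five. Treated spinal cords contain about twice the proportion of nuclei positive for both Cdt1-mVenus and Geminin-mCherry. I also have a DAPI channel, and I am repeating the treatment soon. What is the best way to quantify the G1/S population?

**Best answer**

Two-color nuclei arise in these animals when mCherry appears at G1/S, and again when mVenus returns at G2/M and persists through mitosis. Your increase could come from either group. For now, count condensed mitotic figures separately and describe the other double positives as "G1/S or G2/M."

In the repeat, provide EdU over a long interval ending at fixation. Exceed G2 plus M, roughly 9 hours in spinal cord, without giving labeled daughters time to reach G1/S. Cells at G2/M will then have replicated during labeling and be positive, while G1/S cells will still be negative. A quick pulse misses both.

Your G1/S fraction is the double-positive fraction times the share of that class lacking EdU.

Validate each treatment, since a drug could prolong G2. Mitoses and most mCherry-only nuclei should be labeled, with mVenus-only nuclei essentially clear. Go longer for unlabeled mitoses and shorter for widespread mVenus-only labeling. Add a time course before arguing for arrest.

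Not every lab finds the same reporter behavior, so confirm yours by following live cells between divisions.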